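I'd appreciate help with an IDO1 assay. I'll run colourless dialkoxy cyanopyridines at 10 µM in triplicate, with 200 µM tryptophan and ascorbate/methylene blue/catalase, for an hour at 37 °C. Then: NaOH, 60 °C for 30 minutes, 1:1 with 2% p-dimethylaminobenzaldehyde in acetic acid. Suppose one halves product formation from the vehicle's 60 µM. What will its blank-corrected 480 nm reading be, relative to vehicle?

The reading depends on converting the enzyme's product, N-formylkynurenine, into kynurenine, whose aromatic amine forms the coloured adduct with p-dimethylaminobenzaldehyde. If the result were wrong despite sensible vehicle and blank wells, the likeliest hiding place would be chemistry that occurs only when the test compound is present.

A compound might absorb at 480 nm, produce a chromophore during heating, or consume kynurenine. These compounds are colourless, however, and the dialkoxy cyanopyridine scaffold has no primary aromatic amine or reactive pyrrole-type ring to give an Ehrlich colour. Hot alkali could hydrolyse some nitrile to amide or acid, or displace an alkoxy group, but those products should not absorb appreciably at 480 nm. The amounts also limit the effect. Even complete one-to-one trapping by 10 µM compound would remove only 10 of the remaining 30 µM product, shifting the ratio from 0.50 to 0.33, and there is no evident route to such a reaction. Depleting the colour reagent, present at roughly 67 mM after mixing, is out of the question.

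The other step to examine is the use of NaOH in place of the more familiar trichloroacetic acid, since colour development needs acid. Warm base also removes the formyl group, and adding an equal volume of reagent in glacial acetic acid supplies roughly 8 to 9 M acid, far exceeding the few tenths of a molar base left by a normal stop. Incomplete hydrolysis or some alkaline loss of kynurenine should affect about the same fraction in both wells, lowering the absolute signals while preserving their ratio. Background from tryptophan and methylene blue is largely shared and removed by a matched blank.

Neither concern is likely to change the result. The compound well should contain about 30 µM product against the vehicle's 60 µM, both within the usual linear range, so its blank-corrected 480 nm reading should be about 50% of vehicle.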